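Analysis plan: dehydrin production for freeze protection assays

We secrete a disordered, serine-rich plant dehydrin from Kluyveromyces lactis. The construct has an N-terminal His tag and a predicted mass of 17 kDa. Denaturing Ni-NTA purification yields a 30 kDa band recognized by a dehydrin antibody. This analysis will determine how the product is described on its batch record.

The record will say "possibly truncated" until both termini are demonstrated. Added O-glycans can outweigh the effect of proteolysis on migration, so even a fragment may run high. Nickel capture cannot establish tag retention, even in guanidine, because tagless pieces can copurify, probably through their own clustered histidines. Evidence for this comes from a different protein, so we will test ours directly. We will compare anti-His and anti-dehydrin blots, read each major band's start by Edman degradation, and check the opposite end using a C-terminally tagged construct.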